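Spinning gently opened cells is supposed to reveal how much protein has escaped from an internal compartment into the cell's fluid. At moderate speed, however, tiny membrane sacs stay in the liquid, and their sealed cargo is counted as free. Ultracentrifugation separates them.

A similar error affects tests of delivery into cultured cell sheets. Stray cells lying on top can take up a reporter and be counted as part of the sheet, until someone views it from the side. Each method merges the place of interest with something close by.

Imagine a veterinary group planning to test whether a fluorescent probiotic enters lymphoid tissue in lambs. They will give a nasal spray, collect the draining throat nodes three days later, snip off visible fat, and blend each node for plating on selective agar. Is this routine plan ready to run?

The blender does the merging here. A node comes with a capsule and fine lymphatic vessels, and bacteria caught there would resemble the stray cells, present in the sample without having entered the target. The group could announce delivery that never occurred. Unlike the sacs, these bacteria cannot be sorted out by a harder spin.

In mice, such peripheral bacteria can yield hundreds to a thousand colonies. The share in lambs is unknown, so the plan needs an imaging arm. The group should reserve matched nodes with their surroundings intact, section them at several depths, and stain the B-cell and T-cell zones. They should then count bacteria across whole sections, separating those zones from capsule, underlying sinus and attached tissue. A claim of live delivery needs both growth on the plates and intact bacteria inside the zones.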